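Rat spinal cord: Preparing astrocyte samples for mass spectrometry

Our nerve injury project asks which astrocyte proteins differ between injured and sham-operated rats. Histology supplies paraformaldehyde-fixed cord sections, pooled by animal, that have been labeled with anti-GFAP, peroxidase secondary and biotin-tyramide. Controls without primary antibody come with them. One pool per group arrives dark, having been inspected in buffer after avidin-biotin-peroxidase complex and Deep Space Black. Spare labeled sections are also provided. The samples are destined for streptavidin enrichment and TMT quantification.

Tyramide attaches biotin to tissue covalently, whereas avidin holds on only while folded. That probably explains why stained sections remain usable after hot SDS lysis. Rejecting the dark pools would cost an animal per group, so plan to include them.

1. Stain half of some spare sections and compare both halves through steps 2 to 4, because the limited evidence comes from mouse brain. If they agree, process every pool.
2. Sonicate samples individually in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat for an hour at 99 °C. Milder lysis and inputs far below milligrams are untested.
3. Clarify, match protein amounts, reduce and alkylate. Capture on streptavidin in 2% SDS, wash and digest on the beads. Randomize TMT channels to avoid bias, noting the dark samples.
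4. Look for interference using PCA, a clustered heatmap and raw signal totals. Dark samples should resemble their unstained partners.
5. Retain them unless their log ratios to those partners shift consistently beyond the scatter among unstained samples. In that event, adjust for staining or remove them.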